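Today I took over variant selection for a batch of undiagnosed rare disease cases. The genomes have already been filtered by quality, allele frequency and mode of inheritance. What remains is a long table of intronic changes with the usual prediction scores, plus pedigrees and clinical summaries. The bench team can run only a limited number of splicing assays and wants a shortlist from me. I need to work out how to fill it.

My instinct is to sort by SpliceAI, but what would sink? Branchpoint variants would, since damaging ones can score modestly or exactly zero. Dropping the threshold won't rescue them all. I need a parallel track that ignores that column, while the general predictors look after pseudoexons and other defects.

First I need locations. I'll use BPHunter or overlap the table with branchpoints mapped 3–100 nucleotides ahead of acceptors. Leaving out predicted sites could cost me roughly half the real hits, so I'll pool them with experimental ones. Without a map I could scan 15–40 nucleotides upstream for the consensus, though that shortcut hasn't been validated.

Then I'll keep substitutions and deletions involving the branchpoint, −1 or −2, watching transcript direction and each deletion's full extent. My BPHunter minimum will be 3 out of 10.

What goes on top? Whole-motif deletions and branchpoint or −2 changes do. A lone branchpoint has no backup, so it outranks the next best, the two closest to the acceptor in introns with three or fewer. A full or relaxed consensus match, multiple sources and scant population variation all help. A pyrimidine swap at −2 slips a little. Conservation can only add credit.

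Overlap won't catch a new acceptor dinucleotide between the branchpoint and the real acceptor, so I'll flag those separately, weak or not.

Both classes get protected slots, with numbers set by segregation and clinical fit. Above all, nobody should sort the merged sheet by SpliceAI afterward.

Before handing over, I'll spike in published variants of each class. Recovering them checks my code but probably overstates sensitivity, as known variants shaped the score. I'll request assays covering exon skipping and retention, whether of hundreds of nucleotides or the entire intron.

I should warn the team that most candidates may be negative and missplicing isn't proof of disease. Insertions are poorly served, distal and newly created branchpoints are outside this search, and I can't quantify the gain over lenient cutoffs or newer tools.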